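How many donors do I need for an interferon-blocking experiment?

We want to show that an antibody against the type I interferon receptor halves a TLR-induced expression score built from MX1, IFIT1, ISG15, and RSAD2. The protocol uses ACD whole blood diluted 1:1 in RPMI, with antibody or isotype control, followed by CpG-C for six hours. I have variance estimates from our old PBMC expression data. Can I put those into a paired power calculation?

In six-hour ACD blood cultures, the oligonucleotides CpG-C and ORN-8L tend to induce IL-1/NF-κB transcripts with little or no interferon signature. Your antibody may therefore have nothing to block, however many donors you recruit, and PBMC data won't reveal that.

Switch to R837 or R848, small molecules that do induce interferon in this matrix. If TLR9 is essential, stay with PBMCs. Experience differs among groups, so first try CpG-C in both preparations, with R848 confirming interferon production and IFN-α confirming responsiveness. Then calculate donor numbers from pilot antibody-versus-isotype differences in the system you choose.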